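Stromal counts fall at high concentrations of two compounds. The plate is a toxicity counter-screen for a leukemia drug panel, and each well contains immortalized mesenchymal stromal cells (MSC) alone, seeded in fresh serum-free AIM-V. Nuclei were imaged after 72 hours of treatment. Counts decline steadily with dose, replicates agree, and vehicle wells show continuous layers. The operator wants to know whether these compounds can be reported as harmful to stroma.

Normalize the MSC counts to the vehicle wells and fit the concentration-response curves as usual. The loss can be read as an effect of the compounds.

A different explanation deserves attention when primary leukemia cells have been added to stroma in fresh serum-free medium. The layer can then develop holes and gather into mixed clumps that software cannot segment, lowering MSC counts even without drug. Such cocultures call for delivering the leukemia cells in MSC-conditioned medium. These wells, however, contain MSC alone, so that trigger is absent. The intact vehicle layers and orderly dose dependence also fit ordinary drug action. There is no reason to prepare conditioned medium or repeat the plate on that account.

Make the routine check of images for focus, precipitate and correct nuclear outlines. Report a half-maximal concentration if the tested range supports one, and flag both compounds for reducing stromal cell numbers. Counts alone do not separate killing from slowed growth or lost adhesion, so add a death stain if that distinction matters.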